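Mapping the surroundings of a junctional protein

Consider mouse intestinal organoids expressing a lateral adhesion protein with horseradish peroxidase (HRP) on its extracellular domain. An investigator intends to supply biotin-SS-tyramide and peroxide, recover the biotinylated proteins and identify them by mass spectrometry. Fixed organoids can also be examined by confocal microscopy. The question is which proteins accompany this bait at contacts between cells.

First establish where the biotin lands. With overexpressed apical or lateral HRP baits in fly follicle cells, the conventional reaction (500 µM substrate, one minute) labels mostly basement membrane, micrometres away. A pull-down could then present matrix proteins as neighbours. In dissected egg chambers, 10 µM substrate or a 15-second reaction restores local labelling. Neither effect nor remedy is established for organoids, so both should be tested.

Run one-minute reactions at 500, 50 and 10 µM, and a 15-second reaction at 500 µM. Include samples lacking enzyme or substrate, and clear up any background in them first. Co-stain bait and biotin, then image the entire depth below detector saturation.

The cause of the distant label is unsettled. Surplus radicals may saturate nearby targets and travel onward, or a little stray HRP may label the matrix from close by. The comparison cannot separate these explanations, but reducing substrate or time helps under both.

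Choose a condition that concentrates biotin at the bait, retaining the conventional one if it leaves little elsewhere.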